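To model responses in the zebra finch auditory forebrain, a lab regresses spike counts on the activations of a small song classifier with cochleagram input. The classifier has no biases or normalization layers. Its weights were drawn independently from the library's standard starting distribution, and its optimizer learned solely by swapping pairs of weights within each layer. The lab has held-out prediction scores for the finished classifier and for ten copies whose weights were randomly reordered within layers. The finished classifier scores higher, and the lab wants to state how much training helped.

A prediction score depends on the information that reaches a layer, so a fair control must transmit sound as the network would have before learning. Ordinary gradient training changes the weight values and typically enlarges them. Shuffling those values can lose information that a default initialization preserves, probably through saturation. In general,

trained − shuffled = (trained − fresh) + (fresh − shuffled),

and the last term can be wrongly credited to learning.

Consider how this classifier's weights arose, however. Each layer began as a list w of independent draws from one default distribution. Swapping changes only positions, so the trained layer is Pw for some permutation P. A control applies a uniformly random permutation Q, giving QPw. Whatever P was, QP is uniformly random and independent of w. Independent draws from one distribution, put in random order, have the same joint distribution as before. There are also no learned biases or normalization statistics to carry over.

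Each reordered copy is therefore statistically a default initialization. The expected value of fresh − shuffled is zero, and the lab can use the controls it has.

1. Keep the cochleagram settings, lags, regression and data splits identical for the classifier and all ten copies.
2. Fit that regression to the input cochleagram itself.
3. Select the best spectrogram baseline on validation songs, with both cochleagram and log-mel candidates, since uncompressed amplitudes would be too easy to beat.
4. Make the routine check, as for any untrained network, that the copies' early layers predict about as well as their input. A large deficit would call for a search for silent or saturated units.
5. At each layer, subtract the mean score of the copies from the trained score. Report the difference with its spread and the baseline.

The difference may be modest, because the cochleagram already supplies useful features. It can be read just as the lab intended, as the benefit of training.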